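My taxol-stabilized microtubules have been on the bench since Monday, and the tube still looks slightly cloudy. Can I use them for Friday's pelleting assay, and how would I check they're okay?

Probably, yes. Taxol-stabilized microtubules usually keep for about a week at room temperature, and slight cloudiness is normal. Keep them out of the fridge, since cold promotes depolymerization.

On Thursday, spin a small aliquot at about 100,000 g for 10 minutes at 25°C and run equal fractions of supernatant and pellet on a gel. You want roughly 80 to 90 percent or more in the pellet. Aggregates also sediment, so if you see clumps, check for filaments by fluorescence or negative stain.

Before the assay, spin the stock through a glycerol cushion containing taxol, resuspend with a cut tip in warm buffer with 20 µM taxol, and remeasure the concentration. If the check fails, or you need a careful Kd, polymerize a fresh batch, which takes about an hour.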